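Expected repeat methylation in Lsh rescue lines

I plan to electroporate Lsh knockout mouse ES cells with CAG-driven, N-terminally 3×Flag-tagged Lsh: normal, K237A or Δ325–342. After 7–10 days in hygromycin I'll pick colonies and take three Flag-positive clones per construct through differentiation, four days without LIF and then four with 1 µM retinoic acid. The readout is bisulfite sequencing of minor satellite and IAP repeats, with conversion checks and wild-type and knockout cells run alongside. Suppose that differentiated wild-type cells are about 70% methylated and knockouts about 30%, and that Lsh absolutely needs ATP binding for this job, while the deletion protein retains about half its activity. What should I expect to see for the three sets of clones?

My first question is whether restoring Lsh can rebuild methylation that is already missing. ES cells express Dnmt3a and Dnmt3b, and these repeats are targets for de novo methylation, so they need no germline passage to regain it. Lsh will be present throughout selection, expansion and eight days of differentiation, which should allow substantial rescue.

I next consider transgene silencing, since a Flag-positive clone can become mosaic during differentiation. If a quarter of the cells lacked Lsh throughout the relevant period, normal rescue would give about 60% rather than 70%. Erasing the pattern would require silencing in most cells, which is unlikely across three clones with CAG, a promoter that generally stays active through differentiation.

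Finally, half the activity needn't mean exactly half the rescue. Strong expression and ample time could let the deletion protein approach the wild-type ceiling. That requires Lsh to be in functional excess, which nothing here establishes, so I would treat it as a possible upward shift and compare clones with similar Flag levels.

I expect normal Lsh clones to approach wild type, at roughly 60–70% methylation on both repeats. K237A disrupts the ATP-binding lysine, so those clones should stay near the knockout's 30% despite expressing the protein. Taking the stated half activity as given, the Δ325–342 clones should be intermediate at roughly 50%, since they recover half of the 40-point gap, with high expressers possibly somewhat above that. Minor satellite and IAP may differ in absolute level, but both should show that order.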